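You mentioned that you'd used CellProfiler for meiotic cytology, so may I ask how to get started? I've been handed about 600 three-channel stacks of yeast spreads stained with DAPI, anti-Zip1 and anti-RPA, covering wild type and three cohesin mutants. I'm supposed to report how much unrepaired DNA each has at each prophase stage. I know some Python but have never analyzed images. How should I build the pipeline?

As an AI I haven't used it myself, but CellProfiler suits this job. I'd count RPA foci per nucleus and stage each nucleus by Zip1.

1. Choose about 20 stacks spanning all strains for tuning, and check that acquisition settings match.
2. Make maximum projections in Python, keeping the bit depth and putting strain, culture and time point in the filenames.
3. Segment DAPI with IdentifyPrimaryObjects and Otsu thresholding, leaving holes unfilled and discarding nuclei that overlap or touch the border.
4. Mask any large RPA clumps in DAPI-poor regions, keeping those nuclei and scoring clump frequency separately. These clumps form even without resection and can differ between strains, inflating apparent damage.
5. Enhance RPA speckles with EnhanceOrSuppressFeatures, identify foci using one threshold rule throughout, and assign them to nuclei with RelateObjects.
6. Export counts, nuclear areas and intensities from the unenhanced images, saving outline overlays to check.
7. Classify Zip1 as dotty, partly linear or fully linear, blind to strain, and note polycomplexes. At this scale, staging by eye is quicker than training a classifier.
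8. Check against hand counts of about 30 nuclei, then run everything. If crowded foci merge, use background-subtracted intensity from sum projections, measuring only chromatin outside clumps.
9. Plot counts by stage and strain, treating cultures as your replicates.

Cohesin mutants such as rec8 fail to synapse normally, so their Zip1 classes won't match wild-type stages, and you should compare by time point too. Report RPA as a proxy for unrepaired breaks, since it also marks replication and brightens with longer resection. If clumps are common, ask for rad50S spreads to check your masking. Their breaks go unresected, so little signal should remain.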